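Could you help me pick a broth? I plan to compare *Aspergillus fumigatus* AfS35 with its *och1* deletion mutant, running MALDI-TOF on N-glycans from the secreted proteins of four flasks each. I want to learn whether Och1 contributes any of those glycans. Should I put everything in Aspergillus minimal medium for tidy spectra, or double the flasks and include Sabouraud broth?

Include Sabouraud. AfS35 shows its Och1-dependent N-glycans in that broth, whereas in minimal medium neither strain shows them, so your tidy spectra would wrongly suggest that Och1 does nothing.

Grow both sets for three days at 37 °C and profile equal amounts of secreted protein. Add uninoculated broth blanks, plus the mutant complemented from the constitutive *gpdA* promoter to show what strongly expressed Och1 can do. Assign a peak to Och1 when the parent has it, the mutant and blank lack it, and complementation brings it back.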